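A well of mast cells that secretes almost normally after receiving a gene seems to show that the gene does little. Yet many cells never take up the DNA, and their secretion is measured too. Briefly selecting for recipients with an antibiotic can expose the effect. Any measurement that pools altered and unaltered cells risks making an intervention look weak.

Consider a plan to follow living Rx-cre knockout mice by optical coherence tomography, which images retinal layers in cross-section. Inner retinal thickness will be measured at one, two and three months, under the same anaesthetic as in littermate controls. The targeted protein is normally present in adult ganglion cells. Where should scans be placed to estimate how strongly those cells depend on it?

A thickness measurement also pools cells, whether or not the intervention reached them. The scanned region corresponds to the well, and ganglion cells that escaped Cre correspond to mast cells without the DNA. They would help preserve the layer, suggesting only a modest requirement. Antibiotic selection has no counterpart here, but the experimenter can choose where to look.

That choice rests on a particular observation from histology, so far of limited scope. Rx-cre can give complete deletion in nasal retina and patchy deletion elsewhere, so dorsoventral sections underestimate cell loss. Vertical scans probably share the weakness, although tissue staining is needed to check.

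Begin by mapping the target protein in oriented wholemounts from the same colony. If the nasal bias holds, scan nasotemporally through the optic nerve head, recording which eye is imaged. Report nasal thickness separately, at matching eccentricity in controls. After the last session, mark orientation before enucleation, count ganglion cells in nasotemporal sections, and test whether those remaining still contain the protein.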